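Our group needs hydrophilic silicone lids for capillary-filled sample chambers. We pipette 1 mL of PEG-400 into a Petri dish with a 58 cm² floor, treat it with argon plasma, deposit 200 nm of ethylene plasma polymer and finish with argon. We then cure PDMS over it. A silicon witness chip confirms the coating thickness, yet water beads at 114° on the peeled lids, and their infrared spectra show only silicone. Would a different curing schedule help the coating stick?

The first thing to change is how much liquid lies beneath the coating. Your witness chip shows what lands on a solid, but cannot tell you whether a floating film survives casting. One millilitre makes a pool about 170 μm deep, and transfer tends to fail beyond roughly 50 μm. The likely explanation is that the film's folds descend only 20–50 μm and need the floor to hold them up under the PDMS. Changing the cure would not supply that support.

Aim for 20–30 μm. So little PEG is hard to spread evenly from a pipette, so add an excess and let it run off.

Begin by activating a bare dish in Ar/O2 plasma and taking its empty weight. Pour in about 6 g of PEG to cover the whole floor. Turn the dish so that it faces downward at about 35° over a catch tray, and leave it under vacuum for an hour to drain and degas.

Next, find the retained mass m in grams. The depth in micrometres equals 10,000 × m/(ρA), with ρ = 1.123 g/cm³ and A = 58 cm². Accept 0.13–0.20 g, bearing in mind that anything clinging to the sides is counted too. Let the balance determine your final draining time.

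Run your existing plasma sequence, which is well suited to this job. Pour PDMS only if the entire surface has become matte and closed. Transparent areas call for longer draining next time.

Once the lids are cured, peeled and rinsed, test droplets at the centre and edges. They should spread to about 20° or less, and PEG bands should appear near 2860 and 3100–3650 cm⁻¹. Good wetting lasts at least a week but fades over months. These depth figures have a narrow experimental basis, so verify one lid before making the full set.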